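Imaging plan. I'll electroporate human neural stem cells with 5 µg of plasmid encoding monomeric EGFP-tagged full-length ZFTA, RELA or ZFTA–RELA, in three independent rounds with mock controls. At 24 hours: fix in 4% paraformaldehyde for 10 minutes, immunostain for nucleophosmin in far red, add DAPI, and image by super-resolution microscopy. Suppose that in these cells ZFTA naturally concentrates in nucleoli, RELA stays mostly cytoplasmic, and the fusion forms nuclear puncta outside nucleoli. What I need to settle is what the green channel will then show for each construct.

Fluorescent tagging relies on the protein's own targeting signals outweighing any preference of the tag. EGFP adds about 27 kDa, but alone it spreads through cytoplasm and nucleoplasm and tends to be relatively depleted in nucleoli. The monomeric form also has little tendency to drive clustering. To change the answer, it would have to mask ZFTA's targeting surface or create a new one, which is unlikely for a terminal tag on a large protein with several zinc fingers. The same tag on all three constructs could not by itself explain three different distributions.

Transient expression also assumes that the cell's retention machinery can cope with the extra protein. This matters most for RELA, which is held in the cytoplasm by IκB. The brightest cells may exceed that capacity and show nuclear signal. However, RELA induces IκBα, and 24 hours allows that feedback to act, so low and moderate expressers should retain the natural pattern.

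Paraformaldehyde fixation works best on structures that persist long enough to be crosslinked, and it can alter small, rapidly exchanging condensates. Nucleoli and chromatin-associated assemblies are generally preserved, so changes in punctum size or number are more plausible than relocation between compartments. Dense nucleoli can limit antibody penetration and make nucleophosmin look ring-like, but EGFP needs no antibody and will report from the interior. The far-red label should contribute no appreciable green signal.

The green channel should therefore reproduce the natural distributions. ZFTA will concentrate in the DAPI-poor nucleoli outlined by nucleophosmin, RELA will be mainly diffuse in the cytoplasm with some nuclear signal in the brightest cells, and ZFTA–RELA will form nuclear puncta separate from the nucleoli. Mock cells should show only faint autofluorescence.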